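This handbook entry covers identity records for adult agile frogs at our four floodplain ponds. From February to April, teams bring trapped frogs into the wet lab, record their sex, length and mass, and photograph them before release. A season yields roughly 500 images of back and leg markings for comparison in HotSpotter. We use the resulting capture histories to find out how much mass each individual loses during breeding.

HotSpotter's scores come from local patches of light and dark shared between photographs. Pigment produces such patches, but so do gloss and the shadows of bumps and muscles. Blotting and shading a seated frog leaves those shadows in place and its legs folded. We therefore photograph frogs held underwater, and step 3 matters most.

1. Rinse the frog in a separate bucket, because clinging dirt obscures markings.
2. Fill a plain tray with clean, amphibian-safe water to cover the frog. Replace dirty or bubbly water, since specks and background patterns can attract matches.
3. Ask an assistant to grasp the ankles gently, submerge the frog briefly with its back up, and draw the legs backwards. Do not twist them, straighten them fully or cover the lower-leg bands. The water suppresses shine and shadows, while the grip exposes the bands consistently.
4. Exclude direct light and flash, let the surface settle, and photograph the whole frog square on. This limits reflections and distortion.
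5. Apply the most suitable saved exposure curve to the best frame, because an individual may turn paler or darker within weeks.
6. Select the full body and legs with the head at the top. Tolerate fingertips, because tighter cropping discards useful pattern.
7. Test verified recaptures against a season-sized database containing one correct image each. Divide the number ranked worse than 1, 10 and 20 by the total tested to set the number of candidates for review. Inspect failures for matched shadows or background, and give observers some unmatched queries to catch false acceptances.

When unassisted or handling a fragile frog, leave it free in the water and review at least ten candidates. Expect that to find roughly nine matches in ten, much as dry, held photographs would. The full procedure mainly helps the correct frog come first. Its evidence is narrow, so repeat step 7 before working outdoors, between years or with another species.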